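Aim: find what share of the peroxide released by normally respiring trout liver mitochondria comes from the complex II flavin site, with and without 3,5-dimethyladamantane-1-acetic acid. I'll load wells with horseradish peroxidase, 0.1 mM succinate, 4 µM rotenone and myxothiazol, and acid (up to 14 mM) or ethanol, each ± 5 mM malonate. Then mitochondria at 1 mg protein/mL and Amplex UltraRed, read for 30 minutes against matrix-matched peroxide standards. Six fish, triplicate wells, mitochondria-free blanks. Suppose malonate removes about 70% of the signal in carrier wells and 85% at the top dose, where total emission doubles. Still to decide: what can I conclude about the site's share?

Let's start with what the dye reports: peroxide that escapes the mitochondria, whatever its source. Now we draw our electron path. Myxothiazol blocks the exit through complex III, and rotenone blocks reverse flow into complex I. Electrons back up in complex II, while low succinate leaves its flavin site accessible to oxygen. We have favoured that site and silenced major competitors.

What if it contributed almost nothing during normal respiration? We could still see 70% malonate sensitivity, because these mitochondria cannot respire through the chain. Simply omitting the blockers won't fix the subtraction, since malonate would then cut the electron supply to other sites too.

Liver esterases can also generate Amplex signal without peroxide, which mitochondria-free blanks miss. That could distort the remainder, so we check with catalase, but it is unlikely to explain the large malonate-sensitive part.

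So we can conclude that, in this inhibited system, malonate-sensitive emission consistent with the flavin site rises from 70 to 170 units, taking the carrier total as 100. That is about 2.4-fold. We cannot assign 70% or 85% to normally respiring mitochondria. For that, we need uninhibited mitochondria on physiological substrates with ADP, and a site-selective approach shown to leave respiration and redox state unchanged at each acid dose.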